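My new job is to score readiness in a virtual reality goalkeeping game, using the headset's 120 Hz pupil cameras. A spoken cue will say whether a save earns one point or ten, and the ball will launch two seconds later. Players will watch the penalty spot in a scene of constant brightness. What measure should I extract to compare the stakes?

Stray room light would be the standard objection, but the headset supplies a constant scene. The harder matter is that I need to catch a brief, late change with something that responds slowly. Such a readout may be climbing briskly at the deadline while its accumulated change is still tiny.

Players who know when the ball is coming will probably gather themselves just beforehand, leaving the pupil little time to widen. Mean size against a pre-cue baseline could therefore suggest that they try no harder for ten points. That can happen in desktop tasks, though I can only suspect it in a headset.

I will use the rate of dilation, fitting a line to cleaned samples from roughly −700 to +300 ms around launch. I will set the exact start from the final rise in the pooled trace, before separating the stakes. Mean size stays as a secondary measure. If the suspicion is right, ten-point trials should have steeper slopes even where sizes barely differ, and that direction should survive modest shifts of the window.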